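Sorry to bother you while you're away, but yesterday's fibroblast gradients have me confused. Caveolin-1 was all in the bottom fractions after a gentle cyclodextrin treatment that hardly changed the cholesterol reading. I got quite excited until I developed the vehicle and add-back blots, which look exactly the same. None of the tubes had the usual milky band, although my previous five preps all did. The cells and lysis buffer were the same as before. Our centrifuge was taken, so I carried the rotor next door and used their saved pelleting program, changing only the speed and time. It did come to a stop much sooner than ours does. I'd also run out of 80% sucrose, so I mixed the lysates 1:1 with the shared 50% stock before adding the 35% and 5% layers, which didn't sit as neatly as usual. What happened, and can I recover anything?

The sucrose is the main culprit. Mixing 1:1 with 50% stock gave you 25% instead of 40%, so the 35% layer sank through the lysate and the steps never formed. The quick stop suggests that the pelleting program also used full braking, which can stir up anything that did float. Since the vehicle failed too, this run tells you nothing about cyclodextrin.

Recovery is worth trying if you have fractions kept cold or frozen without sample buffer. Pool them for each tube, including any pellet, measure the sucrose by refractometer and bring it to 40% with fresh 80% stock. A pool at 30% needs a quarter of its volume. If that won't fit, dilute at least fourfold in cold detergent-free buffer, pellet at 100,000 g or more for an hour at 4°C, and resuspend thoroughly in 40% sucrose.

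Overlay with 35% and 5% and run your usual spin with slow acceleration and minimal or no brake. Check the temperature on their program too, because if the samples ran warm in detergent, the membranes may have dissolved and I would start again.

If caveolin-1 floats in the vehicle tube, the rescue has worked well enough for a preliminary look, but repeat with fresh cells for anything you want to quantify.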